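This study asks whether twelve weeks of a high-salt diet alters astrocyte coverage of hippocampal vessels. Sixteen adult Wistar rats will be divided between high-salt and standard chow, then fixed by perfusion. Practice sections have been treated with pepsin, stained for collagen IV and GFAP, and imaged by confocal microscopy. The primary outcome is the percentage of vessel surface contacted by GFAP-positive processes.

Vessel surfaces will come from an independent label, because heavily GFAP-wrapped rat vessels often stain poorly for collagen IV despite pepsin. A collagen mask would omit them and understate coverage. We will pilot a cold-perfused fluorescent dextran–acrylamide cast, confirming that it continues through GFAP-dense stretches and leaves GFAP staining comparable to conventionally fixed controls. Both checks matter, since limited mouse evidence suggests that tomato lectin misses vessels and fluorescent gelatin reduces GFAP-positive area. Each rat's coverage will equal 100 × surface within a fixed contact distance of GFAP / total vessel surface.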